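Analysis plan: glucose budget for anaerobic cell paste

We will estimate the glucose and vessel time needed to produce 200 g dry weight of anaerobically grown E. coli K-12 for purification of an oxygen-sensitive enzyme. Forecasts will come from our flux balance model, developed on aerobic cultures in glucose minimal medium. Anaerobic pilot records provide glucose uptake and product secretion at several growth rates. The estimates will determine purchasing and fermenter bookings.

Replace the aerobic ATP maintenance parameters before forecasting. Growth-associated and non-growth-associated maintenance together approach 70 mmol/gDW/h in fast aerobic growth, but remain around 20 anaerobically, with little growth dependence. Carrying them over would overstate glucose and time requirements for fast cultures.

With oxygen closed and measured growth and succinate fixed, we will find the maintenance flux at which minimum glucose uptake matches each pilot. Its slope and intercept against growth rate will become the respective new parameters. Because this pattern is not consistently reported, we will check withheld acetate, ethanol and formate rates before booking.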